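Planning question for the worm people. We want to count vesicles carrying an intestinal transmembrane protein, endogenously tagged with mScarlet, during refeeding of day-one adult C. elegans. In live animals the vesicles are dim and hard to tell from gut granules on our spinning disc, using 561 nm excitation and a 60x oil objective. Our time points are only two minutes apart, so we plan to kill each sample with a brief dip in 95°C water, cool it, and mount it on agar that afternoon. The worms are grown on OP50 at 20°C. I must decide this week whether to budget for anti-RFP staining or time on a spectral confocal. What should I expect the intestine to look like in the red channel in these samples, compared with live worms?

Your live image has two sources of red puncta. One is mScarlet, anchored to a membrane protein, and the other is fluorescent material stored inside gut granules. We need to ask what hot water does to each.

The natural expectation is that 95°C destroys mScarlet and leaves the autofluorescence, so that you need an antibody. But that assumes the granules are the tougher of the two, and they may not be. They are acidic, membrane-bound compartments that depend on an intact barrier to keep soluble contents concentrated. Heat should breach that barrier quickly, letting those contents spread. Some insoluble pigment could remain, although day-one adults have had little time to accumulate it.

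Now consider mScarlet. Its chromophore sits inside a tight barrel that unfolds slowly compared with most proteins. Sustained boiling would ruin it, but a dip of seconds followed by prompt cooling could spare a useful fraction. Being tethered, it should also tend to stay where the surrounding protein coagulates. Any loss of acidity would, if anything, help its fluorescence.

Could the dead tissue drown it out? The striking burst of fluorescence at death is mainly blue, so it should matter little at 561 nm, though some diffuse red background is plausible. Waiting until afternoon worries me little if the samples stay cold and dark. Distorted vesicles are a more serious risk to counting, but neither an antibody nor spectral unmixing would repair them.

I therefore expect fewer and fainter gut granules against a smoother haze, with mScarlet puncta perhaps dimmer but easier to distinguish. Budget for neither purchase. Before this week's deadline, image tagged and untagged worms, live and after a timed dip of a few seconds, at identical settings, looking for discrete puncta that persist only in the tagged strain. I am fairly confident that the granules will fade, but only moderately confident that enough of your dim signal will survive.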